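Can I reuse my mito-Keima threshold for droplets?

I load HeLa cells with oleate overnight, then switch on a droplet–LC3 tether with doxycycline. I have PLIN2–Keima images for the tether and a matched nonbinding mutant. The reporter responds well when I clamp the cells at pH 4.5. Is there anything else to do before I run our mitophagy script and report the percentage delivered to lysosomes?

Yes. Forced lipid uptake can make lysosomes less acidic, so that threshold may selectively undercount your tether cells. Clamping overrides the very pH difference that matters.

In both groups, use tagged LAMP1 and a lipid stain to identify enclosed droplets in 3D. With one cutoff from neutralized cells, measure the positive fractions among enclosed (s), free (b) and all (p) droplets. Report (p − b)/(s − b), or enclosure counts if s nears b. Check surface LAMP1 and medium triglyceride for exocytosis too. Evidence is limited, so let your own s decide whether correction matters.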